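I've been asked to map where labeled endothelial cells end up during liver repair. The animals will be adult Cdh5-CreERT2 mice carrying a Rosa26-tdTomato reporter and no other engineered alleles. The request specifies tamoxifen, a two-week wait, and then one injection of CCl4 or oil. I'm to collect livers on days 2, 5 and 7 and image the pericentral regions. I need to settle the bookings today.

Most people would label first and injure afterwards, just as requested. When would that order mislead me? It would if tamoxifen removed endothelial Wls, because such mice escape detectable injury from one CCl4 dose despite retaining some Cyp2e1. I would then have to induce after dosing. Here, though, Cre only switches on tdTomato. Wls is intact and zonation is normal, so I expect ordinary pericentral necrosis. Labeling beforehand also marks the pre-existing endothelium, which is what I need to follow. I'll book the injections and harvests as written.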